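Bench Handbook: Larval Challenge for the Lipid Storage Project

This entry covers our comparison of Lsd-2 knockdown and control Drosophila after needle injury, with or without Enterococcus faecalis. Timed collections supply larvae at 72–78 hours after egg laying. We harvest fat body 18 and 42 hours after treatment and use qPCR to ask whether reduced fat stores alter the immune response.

1. **Always wound under mineral oil.** In PBS, body pressure regularly ejects gut and fat body, even through fine punctures. Use 50 µL on about eight parafilm sheets.
2. Briefly dip rinsed larvae for infection in bacteria (OD600 of 10 in PBS) before oiling, since this coating suffices to infect. Controls enter clean oil.
3. Prick abdominal segment 7 or 8 from the side, using a roughly 1 µm tungsten tip for a small, consistent wound.
4. Ice every group in its oil for ten minutes before refeeding. Cold probably restrains contractions during early sealing.
5. Exclude larvae with extruded organs, and require a melanized clot as proof of wounding.
6. Collect unwounded and sterile wound controls at both harvests, because injury itself can shift immune and lipid transcripts.
7. Confirm infection by 16S rRNA relative to a host transcript. Include uninfected larvae because gut flora can add background.
8. Pilot both genotypes, since oil's advantage is unquantified. Record extrusion after icing and survival overnight. If many extrude, inspect oil coverage, then depth.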